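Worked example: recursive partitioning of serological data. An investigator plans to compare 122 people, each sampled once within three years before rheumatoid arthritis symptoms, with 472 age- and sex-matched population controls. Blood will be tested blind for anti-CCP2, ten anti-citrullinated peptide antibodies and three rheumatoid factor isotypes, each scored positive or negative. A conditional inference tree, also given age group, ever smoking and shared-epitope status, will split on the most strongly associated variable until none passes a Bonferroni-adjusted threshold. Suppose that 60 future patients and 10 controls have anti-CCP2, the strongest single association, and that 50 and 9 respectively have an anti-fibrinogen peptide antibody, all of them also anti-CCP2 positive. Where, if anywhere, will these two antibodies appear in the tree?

The tree starts with the strongest association, so anti-CCP2 takes the first split. It is present in 49% of future patients and 2% of controls, which easily passes the adjusted threshold. This gives a positive node of 60 patients and 10 controls, and a negative node of 62 patients and 462 controls.

Each remaining variable is then tested within those nodes. In the negative node nobody has the anti-fibrinogen antibody, so it cannot split anything. In the positive node, future patients make up 50 of the 59 people with it (85%) and 10 of the 11 without it (91%), a difference nowhere near significance.

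Would a different choice of inputs alter this? Adding or removing age, smoking or rare antibodies slightly changes the Bonferroni threshold and might alter lower branches, but it leaves these counts untouched and supplies no stronger rival for the first split.

Anti-CCP2 will therefore appear at the root, and the anti-fibrinogen antibody should not appear at all. Although strongly associated on its own, it adds essentially nothing once anti-CCP2 status is known.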